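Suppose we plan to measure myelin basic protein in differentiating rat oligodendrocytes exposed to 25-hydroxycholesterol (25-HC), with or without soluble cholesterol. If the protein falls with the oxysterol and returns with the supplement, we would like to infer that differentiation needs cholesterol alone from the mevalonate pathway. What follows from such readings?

Start with how the readings arise. 25-HC inhibits SREBP-2, lowering expression of genes that supply both cholesterol and upstream intermediates. A supplement could restore the protein by replacing cholesterol while those genes stay repressed. It could also lift the repression, reopening the route to every product. Both give the same protein reading.

The second route is real: in activated human CD4+ T cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts along with IL-10. For oligodendrocytes, assume neither route.

The routes differ in target expression during rescue, so that is what we must measure. Divide each preparation among vehicle, 25-HC, cholesterol and both, and run qPCR for Ldlr, Hmgcs1, Fdft1 and Dhcr7. Calculate ΔCt = Ct(target) − Ct(18S), then relative expression = 2^−(ΔCt − vehicle ΔCt).

Combined-treatment values as low as with 25-HC alone make bypass likely. A return towards 1 means lost repression, and a shortage claim then needs a carrier-only control and a test of cholesterol against a statin. We therefore plate RNA wells for all four conditions and harvest them alongside the protein.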